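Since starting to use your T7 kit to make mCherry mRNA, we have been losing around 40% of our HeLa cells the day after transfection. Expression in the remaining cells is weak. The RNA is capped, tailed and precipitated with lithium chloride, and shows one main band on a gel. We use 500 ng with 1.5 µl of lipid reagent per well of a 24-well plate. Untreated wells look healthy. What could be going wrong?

My best bet is double-stranded RNA, a T7 by-product that shuts down translation and kills cells. It survives lithium chloride precipitation and hides on gels.

1. Remove dsRNA with cellulose in buffer containing 16% ethanol, keeping the unbound fraction. Replacing UTP with N1-methylpseudouridine triphosphate also helps.
2. Uncapped or Cap 0 RNA can trigger RIG-I, so use Cap 1 and treat with phosphatase.
3. The dose may be too harsh. Try 100 to 250 ng with proportionally less lipid at 80% confluence, changing the medium after four hours.

To distinguish these, compare your RNA with lipid alone and a commercial modified mRNA at the same dose. If only yours kills, blame the preparation, and check for dsRNA with a J2 dot blot. If both RNAs kill, reduce the dose or switch reagent.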